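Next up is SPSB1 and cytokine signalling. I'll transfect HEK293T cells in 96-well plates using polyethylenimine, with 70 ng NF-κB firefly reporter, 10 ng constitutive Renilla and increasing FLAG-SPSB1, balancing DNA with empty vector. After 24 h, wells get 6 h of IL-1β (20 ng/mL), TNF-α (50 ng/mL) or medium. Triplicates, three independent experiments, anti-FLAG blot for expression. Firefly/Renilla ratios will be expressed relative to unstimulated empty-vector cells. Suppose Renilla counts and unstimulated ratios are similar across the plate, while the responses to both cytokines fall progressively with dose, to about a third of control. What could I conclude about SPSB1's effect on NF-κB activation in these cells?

The obvious reading is that SPSB1 inhibits cytokine-induced NF-κB activation. The effect is graded with dose, appears with two stimuli and reaches roughly a threefold reduction, with total DNA held constant.

That reading would fail if overexpression simply made the cells worse at expressing reporters, through toxicity, competition for transcription or translation machinery, or loss of luciferase activity. A general burden large enough to remove two-thirds of the signal should lower the raw Renilla counts, but these are steady. An effect on firefly luciferase itself should lower the unstimulated ratios, and these are steady too. The ratio is also not being pushed down by a rising denominator. What remains is a block on all inducible transcription that spares both constitutive and basal expression. That would be an unusual activity, and nothing here points to it. An unrelated inducible reporter would be relevant to a claim that SPSB1 acts only on NF-κB, but this experiment need not make that claim.

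IL-1β and TNF-α use different receptors and adaptors, then converge on TAK1 and IKK. Inhibition of both is most simply explained by action at or below that convergence, although the reporter does not identify the step.

The straightforward reading holds. With expression confirmed by the FLAG blot, I can conclude that overexpressed SPSB1 dose-dependently suppresses NF-κB-dependent transcription induced by IL-1β and TNF-α in HEK293T cells, to about a third of control, without detectably changing basal activity.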